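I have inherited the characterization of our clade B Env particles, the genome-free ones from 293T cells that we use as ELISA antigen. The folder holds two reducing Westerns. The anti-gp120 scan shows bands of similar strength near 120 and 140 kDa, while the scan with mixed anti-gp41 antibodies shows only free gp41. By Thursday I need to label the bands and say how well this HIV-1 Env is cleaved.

The natural first move is to label both bands gp120, since anything uncleaved ought to show up with anti-gp41. But that assumes the mixture recognizes precursor, and a strong free gp41 band tells me nothing about that. Nor does size help, as gp160 can run near 140 kDa. With bands this even, I could be calling Env fully cleaved when only about half is.

What I need most is a parallel blot with 2F5, against the membrane-proximal external region, at 2 µg/ml. I'll check our sequence for the epitope and load known gp160 and Env-free particles alongside. Specific staining confined to the upper band counts even if faint. A blank means nothing unless a similar amount of control gp160 appears.

For support, complete PNGase F digestion should leave anti-gp120 bands near 60 and 90 kDa if precursor is present, and the lectin GNA should favor the undigested upper band.

This antibody blind spot is known from just one clone, so my label for now is "putative uncleaved gp160."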